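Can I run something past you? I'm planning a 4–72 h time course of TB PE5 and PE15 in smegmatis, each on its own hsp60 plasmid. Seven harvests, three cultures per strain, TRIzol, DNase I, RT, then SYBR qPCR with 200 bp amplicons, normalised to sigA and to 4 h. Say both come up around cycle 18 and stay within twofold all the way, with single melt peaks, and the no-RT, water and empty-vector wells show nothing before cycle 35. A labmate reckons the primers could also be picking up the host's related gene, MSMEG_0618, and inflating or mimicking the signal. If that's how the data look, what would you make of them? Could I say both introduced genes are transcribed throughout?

Your labmate's idea is reasonable in principle, since related PE genes can share sequence and a single melt peak doesn't establish a product's identity. But your empty-vector strain tests it directly. It carries MSMEG_0618, goes through the same preparation and gives nothing before cycle 35. With comparable cDNA input, that 17-cycle gap is roughly 100,000-fold, so the host transcript contributes essentially nothing.

That comparison would fail if the host gene behaved differently in the expressing strains, for example if PE5 or PE15 induced it. However, it would have to rise tens of thousands of times to supply much of your signal, and stay there at every harvest. That is far less plausible than transcription from a strong hsp60 promoter. The other difference is that these strains carry plasmid copies of your targets, which the empty vector cannot control for. Your no-RT wells cover that, putting residual DNA similarly far below the signal.

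Normalisation deserves a little more care. Between 4 and 72 hours the cultures will probably enter stationary phase, when sigA transcript levels can fall, so the reference may not cancel perfectly. A flat ratio could conceal both transcripts declining together per cell. That could affect a claim of constant expression, but it cannot create a product at cycle 18. A look at the raw sigA values at equal RNA input will show whether there is much drift.

So yes, with those data you could say that both introduced genes are transcribed at every sampled time from 4 to 72 hours, with levels staying within about twofold relative to sigA. Cross-amplification of MSMEG_0618 would not be a credible explanation, and you needn't redesign the primers. The result describes transcripts driven by hsp60, so keep native regulation and protein abundance out of the claim.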